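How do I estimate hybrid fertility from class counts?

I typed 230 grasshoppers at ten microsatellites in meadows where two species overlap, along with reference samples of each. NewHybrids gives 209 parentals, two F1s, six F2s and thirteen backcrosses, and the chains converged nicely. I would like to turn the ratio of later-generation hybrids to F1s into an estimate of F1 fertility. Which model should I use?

Best answer: First establish that you have hybrids. Repeated mutation gives separate species alleles of equal length, and with ten loci NewHybrids can label roughly a tenth of pure animals as hybrids. That could cover all 21 of yours, however well the chains converged. The figure rests on limited simulations, so measure your own.

Using pure references from near and far, simulate parentals, F1s, F2s and backcrosses, and analyze them with your settings. If f is the fraction of simulated parentals called hybrids, expect about 230 × f calls without any interbreeding. Your count must exceed that by more than its uncertainty.

Next, run Structure at K = 2. Calls it does not share remain unresolved, because Structure also misses real hybrids. Repeat NewHybrids on subsets and with and without references, and distrust calls that change. Then type the candidates and references at thousands of SNPs, where recent hybrids will show mixed ancestry.

Until then, report putative hybrids and leave fertility alone. Your ratio could assign a fertility to F1s that never existed.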